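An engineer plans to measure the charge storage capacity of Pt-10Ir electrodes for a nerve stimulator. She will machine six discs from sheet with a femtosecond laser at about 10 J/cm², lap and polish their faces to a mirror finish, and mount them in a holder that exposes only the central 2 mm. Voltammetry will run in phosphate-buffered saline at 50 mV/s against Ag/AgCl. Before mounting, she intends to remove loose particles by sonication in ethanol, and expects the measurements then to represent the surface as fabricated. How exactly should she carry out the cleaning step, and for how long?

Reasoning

The first issue is whether sonication could remove more than loose particles. Femtosecond ablation at 10 J/cm² can leave fragile nanostructure and redeposited metal, and cavitation could strip these and lower the charge storage capacity. Here, however, the laser only cuts the outline. Lapping and polishing remove deposits from the faces, and the holder masks the cut edges. The measured surface is therefore dense, polished alloy, which a few minutes in an ordinary bath is very unlikely to erode. Scratching against glass or another disc is more plausible, but easily avoided.

The solvent comes next, because ethanol is not entirely inert on platinum. It can leave adsorbed fragments, including carbon monoxide, that suppress hydrogen adsorption and add oxidation current. Water rinsing removes the bulk ethanol, though, and cycling into the platinum oxide region oxidises the remaining adsorbates. With the usual window of about −0.6 to +0.8 V against Ag/AgCl, any effect should be largely confined to the early sweeps. Ethanol will not appreciably dissolve either metal, so it should not change the alloy's surface composition.

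Nothing here gives good reason to change the plan, and the results can be expected with fair confidence to represent the polished face as fabricated. She should place each disc face up in its own clean glass vial, cover it with a few millilitres of analytical grade ethanol, and suspend the vial in a room temperature bath at around 40 kHz. The exact duration is not critical, but five minutes for all six discs is a sensible choice. She can then rinse thoroughly with ultrapure water, dry with nitrogen, mount the discs by their edges, and take the capacity from stable, overlapping cycles as usual.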